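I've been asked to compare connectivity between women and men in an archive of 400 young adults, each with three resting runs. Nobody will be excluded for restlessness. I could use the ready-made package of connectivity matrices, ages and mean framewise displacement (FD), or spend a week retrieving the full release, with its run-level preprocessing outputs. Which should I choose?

The package gives me one number for something that unfolds over time. Very different histories can average alike, so controlling that number doesn't control the history.

If the sexes differ in movement rhythm, I could mislabel motion artifact as a sex difference, in either direction, despite equal means. Evidence for such rhythm differences is only exploratory, but the package wouldn't let me check.

I'll retrieve the full release, because spikiness, spectrum and autocorrelation are reproducible aspects of motion that mean FD misses. I'll calculate distribution, wavelet and Hurst features from the FD traces, average across runs, standardize, and extract principal components. After comparing the sexes on features and components, I'll covary about five components, adding more until permutation tests with partial least squares find no prediction of residual connectivity from the features. I'll report both this and the mean-only analysis.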